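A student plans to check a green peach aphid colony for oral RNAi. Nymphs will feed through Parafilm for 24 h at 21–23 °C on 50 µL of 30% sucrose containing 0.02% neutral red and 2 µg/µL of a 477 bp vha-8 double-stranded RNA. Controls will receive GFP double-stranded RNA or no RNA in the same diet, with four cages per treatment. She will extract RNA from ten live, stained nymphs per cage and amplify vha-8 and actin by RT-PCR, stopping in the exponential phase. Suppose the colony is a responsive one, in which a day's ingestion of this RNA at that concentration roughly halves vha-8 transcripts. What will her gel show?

The dye spends a whole day with the RNA, so it is worth asking whether it could damage it. Neutral red at 0.02% is about 0.7 mM, against roughly 3 mM RNA base pairs, so some binding is plausible. Binding is reversible, however, and does not cut the backbone. The dye can act as a photosensitiser, but it would have to ruin much of a very large dose to matter, and even a nicked 477 bp duplex can supply small interfering RNAs. That is unlikely under ordinary rearing light at 21–23 °C.

The other question is whether ingested RNA could be amplified along with the transcript. It will be extracted with the nymphs, and even a nanogram would probably outnumber their own vha-8 message. If both primers sat inside the 477 bp fragment, this could hide the knockdown or brighten the band. Nothing you describe says they do, and having at least one primer outside the fragment removes the problem.

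With that usual primer placement, her gel should show a fainter vha-8 band in nymphs fed vha-8 RNA, at roughly half the control intensity after normalising to actin. The GFP and no-RNA lanes should resemble each other, and actin should be similar throughout. Choosing stained nymphs avoids diluting the effect with non-feeders, and stopping in the exponential phase preserves the difference. A twofold change is only about one PCR cycle, so expect a modest dimming, best confirmed by densitometry across the four cages.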